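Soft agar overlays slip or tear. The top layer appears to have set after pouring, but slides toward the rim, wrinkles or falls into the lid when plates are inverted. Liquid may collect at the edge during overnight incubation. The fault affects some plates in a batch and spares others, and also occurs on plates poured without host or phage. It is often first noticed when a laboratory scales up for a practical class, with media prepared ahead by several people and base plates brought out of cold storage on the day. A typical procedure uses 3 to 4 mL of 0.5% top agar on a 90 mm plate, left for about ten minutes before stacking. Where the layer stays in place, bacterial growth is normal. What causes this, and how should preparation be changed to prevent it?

The likeliest cause is water on the base agar. Cold plates collect condensation, so the overlay sets on a film of liquid and cannot grip. Moisture varies with position in the stack, which explains why only some plates fail.

Pour bases at about 50 °C and leave them at room temperature for a day or two before bagging. Bring them out the evening before use, unbagged and inverted. Dry any wet plates with lids ajar in a clean cabinet for 20 to 30 minutes. After overlaying, leave plates level and unstacked for 20 to 30 minutes, since ten is marginal for soft agar.

If dry plates still fail, the top agar is probably too weak, often because it was incompletely melted or dispensed without mixing. Melt it fully, swirl before dividing, and hold at about 50 °C. Avoid repeated remelting, and keep added host and phage to about 0.3 mL. Raising the agar to 0.7% gives a firmer layer with slightly smaller plaques.

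Before the class, overlay a few cold plates and a few warm, dried ones from each labeled bottle. Failure confined to cold plates implicates moisture, while failure that follows a bottle implicates the top agar. Plates already poured can be incubated lid up, although drips may smear some plaques.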